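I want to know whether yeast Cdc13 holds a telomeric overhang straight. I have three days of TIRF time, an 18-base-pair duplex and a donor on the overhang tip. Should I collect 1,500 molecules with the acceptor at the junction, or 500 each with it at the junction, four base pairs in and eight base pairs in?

Your first option asks one distance to describe a whole shape. Many shapes keep the same two points apart, and repeating the measurement cannot distinguish between them.

Here, a tip that bends back to the side of the duplex could remain fairly far from a junction dye, and you would call the overhang straight with misleadingly small error bars. Whether Cdc13 permits this needs testing.

Take the second option, because steady low FRET at the junction leaves looping elsewhere open. Four or five base pairs carry the acceptor about 1.5 nm along the helix and almost to its opposite face, enough to change the signal greatly. Use identical conditions and frames of 100 ms or less, with bare and bound baselines for each construct. Then compare the fraction of individual traces that spike, and how high they go, before describing the overhang as extended.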